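If an antibody fragment fails to stain intact cells, its owner tends to assume that it binds the receptor's inner face. But some bind outside and need a drug in the receptor, touching both at once. Leftover purification drug possibly explains how they were selected. My note on this is that a negative speaks only for the components that were present.

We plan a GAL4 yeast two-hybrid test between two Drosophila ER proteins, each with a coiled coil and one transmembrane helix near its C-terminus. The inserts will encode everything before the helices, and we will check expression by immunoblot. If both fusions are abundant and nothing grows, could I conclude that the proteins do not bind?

My anchorless fusions resemble the drug-free receptor. The absent piece may belong to the interface or set the partners' positions, and abundant protein would not make up for it. I could say only that the soluble domains gave no signal. Anything stronger risks dismissing a real pair.

In plant tail-anchored ER proteins, selective GAL4 signals can occur with anchors present and vanish upon deletion. Whether fly proteins behave so needs testing. I will make full-length, N-terminal fusions my principal constructs, swap bait and prey, and compare them with single and double deletions. If only intact pairs grow, with deletions expressed and an unrelated anchored control negative, I can conclude that the signal requires the anchor region, though not that the helices touch.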